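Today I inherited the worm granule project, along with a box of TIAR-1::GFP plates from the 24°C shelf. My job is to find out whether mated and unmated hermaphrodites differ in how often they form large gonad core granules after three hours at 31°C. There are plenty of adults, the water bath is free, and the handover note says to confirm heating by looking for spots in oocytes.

These adults won't do. Having grown up at 24°C, hardly any would form large core granules, and I could wrongly conclude that mating makes no difference. Their oocytes would still pass the suggested check. I can't count on brief cooling either, so I'll hatch both groups at 20°C and keep them there, fed, until heating. If the GFP silences, I'll use a knock-in. Most heated unmated animals should then respond. The evidence behind this is slim, so I'll also heat some warm-grown siblings and see for myself.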